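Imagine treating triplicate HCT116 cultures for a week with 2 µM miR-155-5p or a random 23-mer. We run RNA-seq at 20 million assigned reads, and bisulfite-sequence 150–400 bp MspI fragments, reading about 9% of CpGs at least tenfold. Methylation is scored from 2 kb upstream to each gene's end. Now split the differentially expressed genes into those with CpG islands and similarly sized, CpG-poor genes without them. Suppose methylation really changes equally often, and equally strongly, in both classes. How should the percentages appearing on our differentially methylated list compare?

We should expect a higher percentage of the CpG-island genes on our list, probably by a substantial margin, even though the underlying changes are the same.

Does it matter that our two assays see different parts of the genome? It would not distort this comparison if the 9% of CpGs were sampled evenly across the classes, but MspI cuts at CCGG, and we only recover fragments where two sites lie close together. That favours CpG-rich DNA. An island gene will usually contribute many well-covered CpGs, whereas a CpG-poor gene of the same length may contribute few or none. RNA-seq can call either gene differentially expressed, but we can only detect a methylation change where we have reads. Including the gene body helps, yet still leaves the island genes with more chances of detection.

We should therefore count uncovered genes as untested, and compare classes after matching the number of covered CpGs and their read depth. The raw excess would not show that miR-155-5p preferentially alters methylation at island genes.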